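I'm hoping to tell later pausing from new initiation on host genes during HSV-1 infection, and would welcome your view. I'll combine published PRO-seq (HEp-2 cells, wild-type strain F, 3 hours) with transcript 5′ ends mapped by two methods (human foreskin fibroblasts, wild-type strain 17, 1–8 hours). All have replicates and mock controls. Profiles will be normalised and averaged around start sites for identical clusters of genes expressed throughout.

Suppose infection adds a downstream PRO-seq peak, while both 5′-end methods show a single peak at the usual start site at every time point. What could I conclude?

Let's draw both explanations. New initiation puts a new 5′ end just upstream of the added PRO-seq peak. Later pausing moves polymerase downstream while leaving the 5′ end where it was. Our supposed result matches the second drawing.

Could the strains mislead us? Strain F would have to trigger widespread downstream initiation that strain 17 never does. Both are wild type with the same machinery for altering host transcription, so differences in timing or strength are much likelier, and our 1–8 hour series brackets the PRO-seq sample generously. The cell types differ too, but using identical expressed genes with the same usual start sites makes a wholly different mechanism unlikely.

Could we miss new starts because their RNAs are unstable or swamped by older messages? That could hide some. However, initiation strong enough to create a cluster-wide polymerase peak would have to leave no trace in either method at any time, which is less likely.

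We can reasonably conclude that the added peak most likely reflects polymerases starting at the usual site and pausing farther downstream. This is a cluster-level inference across two cell types, so it doesn't exclude alternative starts at individual genes.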